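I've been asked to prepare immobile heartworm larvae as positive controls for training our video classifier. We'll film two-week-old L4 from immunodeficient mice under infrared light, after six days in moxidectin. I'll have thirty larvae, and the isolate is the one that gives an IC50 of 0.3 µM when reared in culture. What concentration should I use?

Ten times the IC50 sounds generous, but I'd be carrying a number from laboratory-raised animals over to naturally developed ones. Artificial rearing can leave an organism unable to withstand things that it would ordinarily survive. Wheat that holds off bunt fungus outdoors can succumb after prolonged chilling and greenhouse growth, probably because the cold weakens some of its resistance.

My cultured larvae are the greenhouse plants. At 3 µM, most of the mouse-reared ones would keep moving, and labelling those wells as paralysed would teach the classifier nonsense.

For moxidectin, the gap is known to be large: host-reared L4 have an IC50 of roughly 50–65 µM. Cultured ones wriggle convincingly but are stunted and probably frail. That estimate is loose, so I can't assume that even 100 µM will stop them all.

I'll run vehicle, 0.3, 10, 30, 60 and 100 µM, adding 200–300 µM only if it stays dissolved in complete medium. The vehicle wells will get the highest solvent level. On day six, I'll take the positive controls from the upper doses, confirming each larva's immobility by eye.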